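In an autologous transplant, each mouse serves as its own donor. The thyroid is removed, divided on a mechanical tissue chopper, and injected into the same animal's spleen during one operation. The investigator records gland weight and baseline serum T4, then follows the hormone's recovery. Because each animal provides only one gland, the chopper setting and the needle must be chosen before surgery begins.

Set the chopper to give 0.7 mm pieces, about the largest the spleen safely accepts, and use a 20G needle. Soft thyroid compresses through its slightly narrower bore. A finer setting seems to promise better oxygenation, but circulation reaches splenic grafts in around two days, and 0.2 mm pieces tend to be lost, probably because chopping ruins so many follicles. Should bleeding occur, use 0.5 mm and 23G. Laboratories do not all find the same thing, so confirm your setting by looking for intact follicles in pilot grafts at four weeks.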